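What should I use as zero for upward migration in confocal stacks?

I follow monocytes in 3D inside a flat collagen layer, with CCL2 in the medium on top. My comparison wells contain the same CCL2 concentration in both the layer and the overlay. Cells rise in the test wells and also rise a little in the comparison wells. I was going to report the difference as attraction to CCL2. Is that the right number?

It may be too small. If collagen holds some CCL2, your comparison wells still have more free chemokine above than below, and their rise could be real attraction. That explanation is untested, and the limited evidence comes from droplets, so check your own system. Add wells without CCL2, confirm that their mean upward velocity is near zero, and subtract that from the test value. Also put CCL2 in the collagen alone, which should drive cells downward. Keep your present comparison wells for measuring extra speed over unstimulated cells, and state their rise separately.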